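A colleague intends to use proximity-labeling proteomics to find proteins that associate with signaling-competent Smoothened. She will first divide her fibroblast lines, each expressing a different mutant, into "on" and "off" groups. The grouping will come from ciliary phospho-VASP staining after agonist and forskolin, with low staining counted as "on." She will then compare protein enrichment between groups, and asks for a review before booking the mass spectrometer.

These staining values arise when protein kinase A phosphorylates a ciliary reporter, and they can fall without any target-gene induction. In SAG-treated fibroblasts, inducible W622A/R632A/R633A lowers staining but doesn't induce Gli1. Such a mutant would enter her "on" group and blur the protein comparison. Since results differ from lab to lab, she should check both staining and Gli1 mRNA in her own lines, with and without agonist, against null and wild type. She should define "on" by Gli1 induction, keep suppression-only mutants separate, and then book the run.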